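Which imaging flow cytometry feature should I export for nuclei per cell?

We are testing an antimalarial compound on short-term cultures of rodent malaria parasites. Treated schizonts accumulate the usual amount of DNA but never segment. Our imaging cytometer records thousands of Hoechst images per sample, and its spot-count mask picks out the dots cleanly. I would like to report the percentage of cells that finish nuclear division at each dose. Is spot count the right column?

Those dots arise when chromosome sets move apart, which Plasmodium does inside an intact nuclear envelope. In unsegmented cells, even a perfect mask may count one nucleus twice and miss a blocked final division. Export the column as "Hoechst foci", then count nuclear bodies separately on Giemsa smears from the same tubes. Bin both counts identically and compare each with the vehicle control. Many foci alongside few Giemsa nuclei suggest that chromosomes segregated but nuclei stayed undivided. Smears can merge adjacent nuclei, so image the envelope before reporting division as finished or failed.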